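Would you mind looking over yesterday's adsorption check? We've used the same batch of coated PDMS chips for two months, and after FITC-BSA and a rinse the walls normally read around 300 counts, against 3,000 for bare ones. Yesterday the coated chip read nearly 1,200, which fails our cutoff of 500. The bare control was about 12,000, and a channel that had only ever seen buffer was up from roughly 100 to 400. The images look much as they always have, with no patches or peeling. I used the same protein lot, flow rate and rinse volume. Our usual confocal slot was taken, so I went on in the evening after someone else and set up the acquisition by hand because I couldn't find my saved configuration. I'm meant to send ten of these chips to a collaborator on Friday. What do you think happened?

Your coating looks fine, and the acquisition settings almost certainly account for the jump. All three readings rose fourfold, including the channel that never saw protein, which coating failure can't explain. After subtracting that blank, the coated chip normally reads 200 against 2,900 for bare PDMS, and yesterday it read 1,100 minus a further 300 of extra background, or 800, against 11,600. Both come to about 7% of bare.

Higher detector gain or laser power is the likely difference, though a change in bit depth could also do it. Your cutoff of 500 only applies at the original settings, where yesterday's reading corresponds to about 300.

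Compare the metadata from yesterday's file with an older one to find what changed. Most confocal software can reload settings directly from an old image, which also gets your configuration back. If you need a formal pass on record, reimage the three channels that way, using fresh fields to avoid bleached areas.

I'd send the ten chips on Friday as planned. For future checks, express the cutoff as a blank-subtracted percentage of the bare control. Your current limit works out at about 14%, and your collaborator can use that on their own microscope too.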